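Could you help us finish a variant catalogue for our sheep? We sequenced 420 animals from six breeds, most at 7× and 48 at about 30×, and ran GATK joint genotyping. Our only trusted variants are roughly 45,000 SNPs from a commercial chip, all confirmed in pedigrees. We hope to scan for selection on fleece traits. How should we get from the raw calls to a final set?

Chip markers earn their place by performing well in a probe assay. Your reads measure the same positions by a different process, and some will map ambiguously or show strand bias even though the polymorphism is real.

That matters because variant quality score recalibration (VQSR) learns from your annotations at those positions. Poorly called markers teach it to accept artifacts, and a 99.9% tranche lowers the cutoff until almost all of them pass. Adding good training sites leaves that requirement in place, so step 2 matters most.

1. Extract the chip positions from your raw joint VCF, keeping their annotations.
2. Discard markers with QD < 2, FS > 60, MQ < 40 or SOR > 3. Plot the distributions to confirm that these limits suit your data, and count the survivors.
3. Supply only the survivors to VariantRecalibrator, as both training and truth. The prior is −10 log10(1 − p), or about 13 for 95% confidence.
4. Run it on the raw callset, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
5. Run ApplyVQSR at 99.9% sensitivity.
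6. Make two comparison sets, one by hard filtering alone and one by VQSR with the entire chip. Remove SNPs shared by all three sets, since they hide the differences.
7. Build a benchmark from the 48 deep animals, using hard-filtered SNPs with no missing calls and a minor allele count of at least two. Skip the 20% heterozygosity cap used for inbred lines.
8. Compare each remainder with the benchmark's principal component clusters and linkage disequilibrium decay. Blurred breeds or faster decay suggest false calls. If your set shows either, try a stricter tranche.

Do run those checks, because support for this approach is indirect and may not carry over to sheep. Remember too that the benchmark is itself hard-filtered, so it is an imperfect standard.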